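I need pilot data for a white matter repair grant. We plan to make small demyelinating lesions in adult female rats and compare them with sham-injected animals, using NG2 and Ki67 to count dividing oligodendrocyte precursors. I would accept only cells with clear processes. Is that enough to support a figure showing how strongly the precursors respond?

Add Iba1 first. In adult males, dividing microglia can stain for NG2 and usually keep their processes, so watch for them in your females. The likeliest explanation is that some bear NG2 themselves, with neighboring precursor processes, engulfed protein and nonspecific staining as runners-up. None of these makes them precursors.

Triple-stain a few lesioned and sham brains, and find the Iba1+ percentage of NG2+/Ki67+ cells in each group. A higher percentage in lesions inflates your fold change. If either percentage is substantial, start by leaving those cells out and plotting them separately.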